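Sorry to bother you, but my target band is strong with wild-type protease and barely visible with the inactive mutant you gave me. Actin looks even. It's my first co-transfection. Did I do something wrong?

It's no bother, and you may have done nothing wrong. If that band is the cleaved product, this is exactly the result you want, because the inactive mutant shouldn't make it. Check its size against the predicted full-length protein and where your antibody binds. If it's smaller, look higher on the uncropped blot for the precursor in the mutant lane, although a cleavage-specific antibody won't show it.

If it is full length, the result is the reverse of what simple cleavage predicts, and I'd consider these causes in order:

- The mutant well may have transfected poorly. Actin only shows that you loaded similar amounts of cells, so probe for the protease too. If that is also faint, remeasure the DNA and try a fresh prep.
- The tubes or lanes may have been swapped, including before they reached you. Check your loading notes and sequence both plasmids across the catalytic site.
- The mutant may be stressing the transfected cells or making the target insoluble. If you saw floating cells, use less protease plasmid. If the target is in the lysis pellet, lyse directly in SDS sample buffer.
- The wild-type protease may really raise the target's level, for example by cutting something that normally degrades it. That becomes worth pursuing if the pattern repeats with verified plasmids and equal protease expression. If yours is an intramembrane aspartyl protease, its catalytic aspartates might instead bind and protect the uncut target. We'd then compare binding and target levels using an inactive mutant that keeps both aspartates, such as a PAL-motif mutant.

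Reprobing the membrane you already have is the quickest check. Then repeat in duplicate with target plus empty vector, wild type or mutant. For a six-well plate, start with 1 µg of target, 0.5 µg of protease or vector and 0.1 µg of GFP plasmid per well. Make one master mix of target and GFP before splitting it, so every well gets the same amount, and compare fluorescence before harvesting at 24 to 48 hours.

The empty vector lane will tell you the most. If it resembles the mutant, the wild-type protease is producing or boosting your band. If it resembles wild type, the mutant or its prep is pulling it down.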